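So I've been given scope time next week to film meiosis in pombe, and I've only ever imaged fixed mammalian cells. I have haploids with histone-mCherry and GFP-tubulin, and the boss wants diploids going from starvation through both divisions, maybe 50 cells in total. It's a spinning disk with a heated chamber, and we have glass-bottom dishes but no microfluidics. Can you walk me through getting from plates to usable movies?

I'd mate the haploids and film the zygotes, which go straight into meiosis. Check that your boss is happy with that, and that the strains are h+ and h-, or h90. Established diploids need about another week, using ade6-M210/M216 complementation and selection without adenine.

1. Grow fresh patches on YES, then mix on SPA at 25 to 28°C for 10 to 14 hours, until zygotes appear. To capture starvation itself, mount established diploids just after washing into nitrogen-free EMM.
2. Coat the glass with soybean lectin (about 1 mg/ml), settle cells for 15 minutes, rinse gently and add 2 ml of nitrogen-free EMM. If they won't stick, use a sealed 2% agarose pad in that medium.
3. Equilibrate the chamber at 26 to 28°C without CO2. The mammalian 37°C setting blocks meiosis.
4. Use a 60x or 100x oil objective and hardware autofocus. Start with nine slices 0.7 µm apart, 50 to 100 ms exposures and low laser power, every five minutes for eight to ten hours.
5. Choose 10 to 15 fields with newly fused cells or elongated, moving horsetail nuclei. Two sessions should provide 50 cells.

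Rehearse the mating and mounting this week. On the scope, compare sporulation with an unilluminated area, and if imaged cells stall, reduce the 488 nm exposure first.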